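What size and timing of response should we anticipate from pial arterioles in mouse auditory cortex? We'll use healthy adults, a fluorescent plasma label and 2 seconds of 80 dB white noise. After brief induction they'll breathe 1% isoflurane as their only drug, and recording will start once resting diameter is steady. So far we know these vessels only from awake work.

Whenever an animal is immobilised with drugs, ask whether they also act on the thing being measured, because a muted vessel can pass for weak coupling. Chlorprothixene can nearly eliminate dilation despite normal-looking wide-field calcium responses. Isoflurane reportedly blunts it above about 1.5%, probably because the vessels are already wide.

Those problems need either that sedative or a high dose, and you have neither. At 1%, isoflurane causes little resting dilation, so go ahead as planned. Expect a response at least as large as in awake mice, more widespread and later, with the greatest delay in arteries wider than 50 µm. Experience differs among labs, so confirm in your first traces that dilation exceeds silent-trial fluctuations, and take your peak window from those traces.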